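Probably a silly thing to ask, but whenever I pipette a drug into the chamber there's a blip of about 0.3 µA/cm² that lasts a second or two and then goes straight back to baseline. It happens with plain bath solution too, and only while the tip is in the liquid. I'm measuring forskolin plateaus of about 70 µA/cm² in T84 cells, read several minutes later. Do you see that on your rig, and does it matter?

That's a common pipetting artifact on Ussing rigs, and it doesn't matter for your measurement. At 0.3 µA/cm² it is about 0.4% of your forskolin response, and it has gone minutes before you read the plateau.

Putting a tip into the bath briefly disturbs the fluid and can couple a little electrical noise from you and the pipette into the circuit. You've already done the right control, since getting the same blip with plain bath solution shows that it isn't a drug effect.

Carry on as you are, with no correction. Just mark each addition and take your baseline average from before the tip goes in. If you'd like tidier traces, pipette gently at the top of the reservoir, away from the bridges, and let the gas lift do the mixing.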